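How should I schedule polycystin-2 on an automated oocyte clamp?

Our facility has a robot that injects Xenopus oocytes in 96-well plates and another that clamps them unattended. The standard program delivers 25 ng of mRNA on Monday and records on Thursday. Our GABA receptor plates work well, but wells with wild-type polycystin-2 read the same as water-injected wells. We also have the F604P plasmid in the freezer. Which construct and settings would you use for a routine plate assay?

Best answer: Keep the wild type, inject 90 ng per oocyte (50 nL at 1.8 µg/µL), and read the plate the following Monday, on day 7. Raising the dose alone is unlikely to help, because even 90 ng can look silent at days 3–5. A robot faces the same wait as a manual rig.

Load spare wells and remove dying cells daily. Program a −50 mV holding potential with 400 ms steps from −100 to +100 mV, spaced by 20 mV, and measure at the end of each step. Perfuse buffered 100 mM NaCl without added calcium, which would reduce the current.

Aging oocytes can leak, so give every plate same-age water controls and wells co-injected 1:1 with the dominant-negative D643K mutant. It should suppress the signal and leave background unchanged on its own.

F604P is a poor shortcut even apart from its altered gating. Polycystin-1 can lower its inward current while raising wild-type current.

This timing comes from one laboratory that shook its oocytes continuously, so try 30–120 ng at days 5 and 7 in your own plates first.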